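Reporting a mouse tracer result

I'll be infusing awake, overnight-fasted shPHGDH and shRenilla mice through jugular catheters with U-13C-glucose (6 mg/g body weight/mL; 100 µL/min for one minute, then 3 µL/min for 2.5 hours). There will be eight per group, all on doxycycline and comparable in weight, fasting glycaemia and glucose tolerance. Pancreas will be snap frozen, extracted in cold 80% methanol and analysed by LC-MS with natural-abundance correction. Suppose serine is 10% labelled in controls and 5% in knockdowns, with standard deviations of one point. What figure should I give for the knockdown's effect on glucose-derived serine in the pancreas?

Let's write serine labelling as roughly the enrichment of the glucose supply multiplied by the share of serine made from that glucose during the infusion. A fall in either term would lower our reading, so could the knockdowns simply have less enriched glucose?

To explain the whole result, their glucose enrichment would have to be half that of controls. With the same weight-adjusted infusion, that would require at least twice as much unlabelled glucose entering the circulation. Our groups have comparable weight, fasting glycaemia and glucose tolerance, and share the fast and doxycycline, so that is implausible. A 10% shortfall in enrichment would only move the reduction from 50% to about 44%. Plasma glucose enrichment would be a useful supporting measurement, but we have no reason to expect it to overturn the result.

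Next we ask whether our wording could claim more than we measured. The labelled fraction is a share of the serine pool, so it gives an amount only if we also know the pool size. The pancreas also takes up serine from blood, including some labelled in other organs. And because glucose is only partly labelled, 10% is not its absolute contribution. These points would matter for a claim about pancreatic synthesis rate, but leave our relative comparison intact.

Now we do the arithmetic. The difference is five percentage points, and with eight mice per group and standard deviations of one, its standard error is 0.5. That gives a 95% confidence interval of about 3.9 to 6.1 points.

We should report that PHGDH knockdown reduced the fraction of pancreatic serine labelled from glucose by about 50%, from 10 ± 1% to 5 ± 1% (mean ± SD, eight per group), after a 2.5-hour infusion. The 95% interval on that relative reduction is roughly 41% to 58%.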